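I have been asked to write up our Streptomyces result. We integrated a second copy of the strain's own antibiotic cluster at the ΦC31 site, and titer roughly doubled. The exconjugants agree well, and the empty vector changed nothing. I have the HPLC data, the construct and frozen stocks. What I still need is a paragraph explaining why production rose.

Most people would start by writing that twice the genes gave twice the product. But my added copy also sits in a new chromosomal context, and neither an exact doubling nor the empty vector separates the two changes. One relocated copy can yield as much as two copies, or give no gain at all.

So I need a strain whose only copy is at the ΦC31 site. I will delete the native cluster, removing everything the construct carries where feasible, and confirm that production stops. Then I will integrate the construct, checked against the parent's sequence, and verify copy number and location.

I will ferment several independent clones of each type beside the parent, comparing empty-vector (E), relocated (R) and two-copy (D) titers. R − E measures relocation, and D − R measures also having the native copy. If R matches E, dosage is supported. If R matches D, relocation suffices, although precursors might cap both. Anything between suggests both contribute.

Evidence for position effects in native producers is thin and labs disagree, so I must test our background. Until then, my paragraph will credit copy number, context, or both.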